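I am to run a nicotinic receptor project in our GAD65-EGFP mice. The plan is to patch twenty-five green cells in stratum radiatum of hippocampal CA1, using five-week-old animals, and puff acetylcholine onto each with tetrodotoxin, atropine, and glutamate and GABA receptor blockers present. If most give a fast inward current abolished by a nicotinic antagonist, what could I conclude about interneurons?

I'd be letting a single label tell me what I had recorded, which goes wrong when it travels beyond the conditions where it was tested. An antibody apparently selective for the enzyme PKM2 on denatured blots can also collect its relative PKM1 in native extract. This line has such a problem in the basolateral amygdala, where about a third of green cells appear to be principal neurons.

But my cells are in hippocampus, where it is known to label mainly interneurons derived from the caudal ganglionic eminence, and they lie outside the pyramidal layer.

I'll select by fluorescence as usual. That result would support functional nicotinic receptors on most of the labelled interneurons in this layer.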